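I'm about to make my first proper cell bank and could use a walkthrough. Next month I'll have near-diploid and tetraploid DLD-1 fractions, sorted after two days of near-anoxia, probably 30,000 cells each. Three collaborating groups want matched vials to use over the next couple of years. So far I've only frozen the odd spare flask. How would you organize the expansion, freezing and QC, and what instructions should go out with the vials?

Make a small master bank of each fraction, then expand one master vial into a distribution bank big enough for all three groups. Your main risk is ploidy drift, especially as a 4N sort can include diploid G2/M cells, so keep passages low and check as you go.

The near-diploids could shift too, since cells sorted as diploid after severe hypoxia may develop enlarged, tetraploid-like nuclei over later passages in normal oxygen. That's uncertain for DLD-1, so record DNA content and nuclear size just after sorting, and sort and bank never-hypoxic diploids as a passage-matched reference.

Start each fraction in one 48-well well in your usual medium, typically RPMI with 10% FBS. Move through a 12-well, T25, T75 and T175s at 70 to 80% confluence, allowing three to four weeks. Handle the fractions separately with one serum lot, and bank parental cells alongside. At the T75 stage, freeze two insurance vials and check DNA content with propidium iodide. If any fraction is mixed, re-sort or derive several verified clones.

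Aim for 10 master and 30 distribution vials each, at 1 to 2 million cells in 1 mL. Harvest in log phase above 90% viability, resuspend in cold medium with 20% FBS and 10% DMSO, and get them into a controlled-cooling container at -80°C within 15 minutes. Transfer to vapor-phase nitrogen the next day, ideally split between two tanks. Print cryolabels beforehand and rehearse with parental cells this month.

Thaw one vial from every bank and require over 80% viability, normal growth without antibiotics, a negative mycoplasma test, a matching STR profile and the expected ploidy by flow. Count about 20 metaphase spreads too. DLD-1 is mismatch repair deficient, so small STR shifts can occur, and STR won't reliably distinguish your fractions.

Ship three vials per fraction, including the reference, to each group on dry ice, with the QC results, passage number, hypoxia history and medium recipe. Tell them to store vials in nitrogen on arrival, thaw quickly at 37°C, spin out the DMSO and plate in a T25. They should freeze their own stock within three passages, compare fractions at matched passage, check both fractions' ploidy against the never-hypoxic reference at the passage used for key experiments, and rethaw after ten passages, or sooner if either drifts. Start the transfer agreements now, since they can take longer than the cells.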